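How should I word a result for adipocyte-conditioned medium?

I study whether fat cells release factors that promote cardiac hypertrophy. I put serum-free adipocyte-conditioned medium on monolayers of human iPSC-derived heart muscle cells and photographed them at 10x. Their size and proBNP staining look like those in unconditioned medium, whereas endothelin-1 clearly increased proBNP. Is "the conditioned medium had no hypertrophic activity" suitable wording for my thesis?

Measure NPPA and NPPB mRNA first, because both of your readouts can overlook two- to fivefold induction. Even endothelin-1 may merely brighten fibers by a third while their detected area falls and cell size holds steady.

Run qPCR at 24 hours, normalize to two reference genes, and calculate 2^−ΔΔCq against unconditioned medium across independent differentiations. Claim inactivity only if endothelin-1 and a moderate control (10 nM bryostatin-1) respond and both genes' upper confidence limits fall below your noise-based threshold. Evidence for conditioned media is lacking, so also check whether your staining detects bryostatin-1.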